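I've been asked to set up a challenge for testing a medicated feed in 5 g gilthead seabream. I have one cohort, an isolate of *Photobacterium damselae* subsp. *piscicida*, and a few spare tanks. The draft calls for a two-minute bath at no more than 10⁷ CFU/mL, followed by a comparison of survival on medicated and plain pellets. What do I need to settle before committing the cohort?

I need enough disease in untreated fish for the medicine to show a benefit. My instinct is to compare concentrations, but that assumes the bacteria get in. In small yellowtail kingfish they cross skin and mucus poorly, and two-minute baths leave fairly high survival with no steady trend from 10⁴ to 10⁷ CFU/mL. A tail cut makes those baths kill in a dose-dependent way.

That benefit is known for one isolate in 10 g kingfish, so I have to check whether it carries over to my seabream. With ethical approval, I'll anesthetize two small groups identically and give one a single 1–2 mm scalpel cut on the tail. Both will get two minutes at my highest planned dose and go into separate tanks. I'll culture sick and dead fish.

If the intact group develops enough confirmed disease, the ordinary bath stays. If only the cut group does, entry limits my model too, and I'll titrate in cut, untreated fish from this cohort. The spare tanks go to that comparison first.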